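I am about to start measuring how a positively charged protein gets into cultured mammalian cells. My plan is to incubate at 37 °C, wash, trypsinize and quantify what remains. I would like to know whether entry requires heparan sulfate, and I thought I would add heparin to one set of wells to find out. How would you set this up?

Use several heparin doses, and test the need for heparan sulfate in a separate experiment.

One dose can point the wrong way. For one cationic protein at 7 µM on CHO cells at 37 °C, 12 kDa heparin below 25 µg/mL lifts measured uptake as much as fivefold. Above 50 µg/mL it inhibits, and at 100 µg/mL little uptake remains. That protein needs heparan sulfate for most of its entry, which a low-dose control would miss. The rise probably reflects endocytosis of large protein–heparin complexes. However, another cationic peptide is strongly inhibited at around 20 molecules per chain, so you cannot forecast your result from the ratio.

1. Work in your own medium at 37 °C. Include no heparin and about 25, 8, 3 and 1 proteins per chain.

2. Calculate each dose in µg/mL as protein concentration in µM × heparin mass in kDa ÷ proteins per chain. For 5 µM protein and 12 kDa heparin, that gives 2.4, 7.5, 20 and 60 µg/mL. Add higher doses if none inhibits.

3. If uptake only falls, take an inhibiting dose as your competition control. If it rises first, take a higher dose that brings it well below baseline. Switching to chondroitin sulfate E is no shortcut, because it too moves that first protein's uptake in both directions.

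4. Locate any extra signal before calling it entry, since surface aggregates might survive trypsin. Image labelled protein by confocal microscopy with the surface fluorescence quenched.

5. Without heparin, compare untreated cells with cells given mixed heparinases I–III at 0.1 U/mL for 1 h at 37 °C. Normal and glycosaminoglycan-deficient cells are an alternative, though the latter may also lack chondroitin sulfate.

Let step 5 answer your question. If digestion cuts uptake, report dependence on heparan sulfate, whatever the heparin curve looks like.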